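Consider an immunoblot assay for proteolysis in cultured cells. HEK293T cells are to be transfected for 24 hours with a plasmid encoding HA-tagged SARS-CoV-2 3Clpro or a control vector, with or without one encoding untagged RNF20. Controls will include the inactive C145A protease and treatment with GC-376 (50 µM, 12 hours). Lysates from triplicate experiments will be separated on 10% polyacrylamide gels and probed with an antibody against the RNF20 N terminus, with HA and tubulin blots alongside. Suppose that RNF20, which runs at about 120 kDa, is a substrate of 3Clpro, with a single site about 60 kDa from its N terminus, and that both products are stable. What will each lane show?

Lanes with active 3Clpro will show a new RNF20 band at about 60 kDa and less of the 120 kDa protein. Lanes without active protease will show only the full-length band.

| Protease condition | Without RNF20 plasmid | With RNF20 plasmid |
|---|---|---|
| Control vector | Endogenous 120 kDa band | Strong 120 kDa band |
| Active 3Clpro | Reduced 120 kDa band and faint 60 kDa band | Reduced 120 kDa band and clear 60 kDa band |
| C145A | Same as vector | Same as vector |
| Active 3Clpro with GC-376 | Mostly 120 kDa, with reduced or undetectable fragment | Mostly 120 kDa, with reduced fragment |

The HA blot will show the protease at roughly 35 kDa wherever either version was transfected, including the inhibitor lanes. Tubulin, at about 50 to 55 kDa, should be similar throughout.

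A single central cut produces two pieces of about 60 kDa, but the antibody detects only the N-terminal one. That piece is stable, so it accumulates, and a 10% gel separates it easily from intact RNF20. The antibody also recognises the cells' own RNF20, which explains the bands without added RNF20 plasmid. Some full-length protein will remain, particularly from untransfected cells.

C145A lacks the catalytic cysteine and cannot cut. GC-376 blocks the active site, although any stable fragment made before the drug was added will persist.

Might the high protease level force a cut that infection would not? That bears on a later claim about infected cells, but it cannot change these lanes, since RNF20 is taken to be a substrate and the assay concerns transfected cells. Abundant protease simply makes the product easier to see. The expected signature is a 60 kDa fragment that appears with active 3Clpro, is absent with C145A and is diminished by GC-376.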